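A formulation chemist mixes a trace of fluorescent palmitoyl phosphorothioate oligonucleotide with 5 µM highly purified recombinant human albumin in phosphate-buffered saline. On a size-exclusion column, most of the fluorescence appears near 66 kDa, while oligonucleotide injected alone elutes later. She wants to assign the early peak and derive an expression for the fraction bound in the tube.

Such peaks arise because each carrier binds probe by mass action: bound/free = C/Kd = w, where C is its binding-site concentration. Adding up all forms gives each carrier the share w/(1 + Σw). In plasma, scarce but tight backbone binders, such as histidine-rich glycoprotein, can contribute at albumin's position, leaving that peak ambiguous.

Here recombinant albumin is the only protein, so the sum has one term. Assign the peak to albumin as usual. The bound fraction is C/(Kd + C), with C = 5 µM assuming one site.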